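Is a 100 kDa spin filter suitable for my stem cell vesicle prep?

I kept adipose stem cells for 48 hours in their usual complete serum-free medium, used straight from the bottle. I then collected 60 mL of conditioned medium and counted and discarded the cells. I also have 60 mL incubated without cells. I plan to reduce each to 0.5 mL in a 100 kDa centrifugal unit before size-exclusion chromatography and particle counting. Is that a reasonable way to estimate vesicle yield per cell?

Yes, go ahead. These membranes cause trouble when serum is passed through them and the filtrate is then fed to cells. Most of the protein and much of the growth factor activity stay behind, so the culture can slow down while still appearing viable. Your cells had their complete medium throughout, and the filter only enters the process after harvest. It cannot deprive them of anything, and retaining large material is exactly what you need it to do.

1. Spin the medium at 300 × g for 10 minutes to remove loose cells. Transfer the supernatant and spin it at 2,000 × g for 20 minutes to remove debris, keeping everything cold.
2. Rinse the filter unit with particle-free phosphate-buffered saline.
3. Load the clarified medium and centrifuge within the manufacturer's speed limit, topping up until about 0.5 mL remains. Do not let the membrane run dry.
4. Recover the liquid above the membrane, pipetting gently over the surface to release settled vesicles.
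5. Load it onto your equilibrated column, pool the early vesicle fractions, and record their volume.
6. Take the cell-free medium through identical steps with a fresh filter unit.
7. Count both preparations with the same instrument settings, correcting for any dilution.

Subtract the blank concentration from the sample concentration, multiply by the pooled volume, and divide by your cell count at harvest. That gives the particles recovered per cell over 48 hours. Also divide the sample concentration by the blank concentration as an indication of purity. A ratio near one would mean that the medium accounts for most of the signal.

Report the result as recovered particles, since some vesicles are lost on membranes and columns, and the counter also registers protein aggregates.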